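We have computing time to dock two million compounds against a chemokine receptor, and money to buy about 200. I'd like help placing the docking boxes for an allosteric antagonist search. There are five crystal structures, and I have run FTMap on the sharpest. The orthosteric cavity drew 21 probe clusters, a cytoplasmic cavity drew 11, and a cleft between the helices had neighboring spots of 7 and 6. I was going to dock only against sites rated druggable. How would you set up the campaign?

Ordinarily you would box only sites with 16 or more clusters, but that would eliminate both allosteric options before docking began. The rule was derived for soluble proteins. Interior GPCR pockets can bind potent modulators with main hot spots of around 7 to 13, probably in part because orthosteric and lipid sites soak up probes. Choose your boxes by how pockets place within each structure.

First, cut all five structures down to the seven-helix domain and repair incomplete side chains, which otherwise leave spurious cavities. Put each through both FTMap and FTSite. The latter groups hot spots and ranks them by protein contacts, so it can catch what FTMap misses.

Next, retain every pocket that holds an FTMap hot spot numbered 0 to 2 or matches a top-three FTSite prediction. One qualifying structure is enough, as conformation can change a count twofold.

Before abandoning anything, combine hot spots in the same cavity whose centers lie within about 5 Å, and see whether the total reaches the top three. Your cleft would compete with 13 if its spots qualify. This adjustment rests on only a few examples, so inspect the geometry yourself.

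Then overlay the crystallographic ligands and lipids to mark orthosteric and lipid sites. Also run the workflow on chemokine receptors with known modulators removed. A hot spot within 5 Å of the ligand counts as recovery, and failures mean you should extend the rank limit.

Finally, center a box on each surviving allosteric pocket, using the conformations in which it passed. Let counts order the queue without inventing a new minimum. Spread your purchases across pockets, because passing does not prove potent binding and nobody has measured the false-positive rate. Structures lacking a modulator may hide sites, and neither program can exclude binding on the lipid-facing wall.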